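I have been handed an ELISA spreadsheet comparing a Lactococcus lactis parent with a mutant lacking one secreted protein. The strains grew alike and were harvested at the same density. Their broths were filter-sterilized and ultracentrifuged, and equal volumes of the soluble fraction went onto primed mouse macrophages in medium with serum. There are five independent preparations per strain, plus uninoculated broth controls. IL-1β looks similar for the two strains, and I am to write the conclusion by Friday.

My first question with a mutant and its parent is whether the macrophages really received comparable doses. When whole bacteria are added, equal numbers can become unequal intracellular loads, particularly after serum opsonization. A mutant that is eaten more readily can then look normal despite inducing less IL-1β per bacterium. In that experiment I would measure uptake with and without opsonization, and I would want a verified block or matched loads before blaming ingestion.

These wells, though, received only the soluble fraction of sterile broth. The serum had no bacteria to coat, and the macrophages had none to engulf. Equal volumes from equally grown cultures are the appropriate comparison, and plating cell lysates would tell me nothing.

I will therefore do the ordinary analysis. I will check that readings fall within the standard curve and exceed the broth controls, average technical replicates, and compare log concentrations across the independent preparations. Then I will give the mutant-to-parent ratio and its confidence interval. If that interval is narrow and includes one, I will write that the deletion did not detectably alter IL-1β induction by the soluble fraction at this dose.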